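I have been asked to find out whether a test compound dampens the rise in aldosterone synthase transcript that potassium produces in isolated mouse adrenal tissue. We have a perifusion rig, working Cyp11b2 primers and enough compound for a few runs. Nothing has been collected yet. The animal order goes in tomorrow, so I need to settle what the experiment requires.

The induction I want to inhibit depends on the donor's sex. After 90 minutes at 5 mM K+ instead of 3 mM, female fragments have about twice as much Cyp11b2 mRNA, while male fragments show no detectable rise. My habit of ordering males to avoid the estrous cycle could leave the compound with nothing to block.

So I will order eight-week-old C57BL/6 females, about six per treatment. They will get chow with under 0.02% potassium overnight, since that belongs to the working protocol, although its necessity is untested.

Each mouse supplies two quartered glands. Both get 30 minutes of equilibration at 3 mM and 60 minutes of compound or vehicle. Then one moves to 5 mM for 90 minutes, with treatment continuing. Subtracting the control gland's reference-normalized Ct from the stimulated gland's gives the ΔΔCt that I will compare between treatments.

First I want a vehicle pilot showing a ΔΔCt near −1. The evidence on males is thin, so if we need them later, I will try stimuli with females alongside.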